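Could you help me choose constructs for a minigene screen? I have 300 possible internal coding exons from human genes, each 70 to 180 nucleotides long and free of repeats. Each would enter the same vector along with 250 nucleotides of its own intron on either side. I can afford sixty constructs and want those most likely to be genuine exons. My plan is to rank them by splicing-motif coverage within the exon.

Your inserts bring different introns, so score those too. In humans, comparing coding exons with their flanks identifies them better than exonic coverage alone, especially for silencers. Measure the motif-covered fraction of the sense-strand exon, trimmed by 3 nucleotides per end (De), and of 100 intronic nucleotides per side, pooled, skipping 20 before and 6 after (Di). Compute (De − Di) / max(De, Di), using zero if both vanish, for the combined hexamer lists ESScomb (silencers) and ESEcomb (enhancers). Order constructs with the most negative silencer scores and most positive enhancer scores.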